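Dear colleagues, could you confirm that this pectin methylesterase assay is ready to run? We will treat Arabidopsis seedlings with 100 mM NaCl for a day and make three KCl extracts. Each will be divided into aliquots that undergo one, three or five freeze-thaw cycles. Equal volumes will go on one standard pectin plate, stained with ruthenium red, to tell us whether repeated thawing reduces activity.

Thanks for checking. Staining often varies between plates, but all your samples share one. I also paused over salt-treated material being assayed away from its original surroundings. Moving enzymes into a common medium can wipe out differences that their former conditions maintained. That is probably why extracts of salted and unsalted seedlings look alike even though their wall pectin differs.

For that to mislead you, the samples being compared must have come from different surroundings. Yours are portions of the same extract in the same buffer, so there is no such contrast to erase, and lasting damage from thawing travels with the protein into the well.

Please run it as written. Incubate overnight at 37°C, and compare each halo with the once-thawed aliquot of the same extract.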